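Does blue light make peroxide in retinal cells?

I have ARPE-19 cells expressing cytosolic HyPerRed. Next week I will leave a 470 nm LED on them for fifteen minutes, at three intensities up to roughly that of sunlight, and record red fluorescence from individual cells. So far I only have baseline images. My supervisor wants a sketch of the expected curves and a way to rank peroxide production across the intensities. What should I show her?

Most people would first draw three rising curves and rank them by F/F0. However, blue light bleaches HyPerRed. Oxidation can brighten it about twofold at most, while bleaching keeps accumulating, so fluorescence can fall as peroxide climbs.

Sketch curves that hold near 1.0 for about two minutes and then descend, with the strongest light steepest and lowest. That shape rests on limited evidence from yeast, so check the timing in your cells.

To rank the conditions, also image cells expressing the peroxide-insensitive C199S variant at all three intensities, with identical settings and timing. Divide each cell's median fluorescence by its value before illumination to get f(t). Then, within each intensity and time point, calculate:

R(t) = f_sensor(t) / mean[f_C199S(t)]

Peroxide appears as the sensor fading less than the control. Give your supervisor a second panel in which R rises above 1, furthest under the strongest light if that makes the most peroxide. The division assumes that both probes bleach alike, and it gives relative changes rather than concentrations.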